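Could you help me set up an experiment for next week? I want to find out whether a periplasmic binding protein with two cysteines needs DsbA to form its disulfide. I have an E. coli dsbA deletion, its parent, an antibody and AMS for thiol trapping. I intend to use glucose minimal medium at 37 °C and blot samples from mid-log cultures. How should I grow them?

Most people would start with two identically shaken flasks. However, some DsbA substrates, OmpA among them, stay substantially oxidized in an aerated mutant and show much stronger dependence when oxygen is limited. Yours might be one.

Keep the flasks, and also grow both strains in completely full 15 mL screw-cap tubes, duplicating everything. Harvest straight into ice-cold trichloroacetic acid, 10% (w/v) final, label identically with AMS, and compare strains within each condition. If the tubes enlarge the difference in your background and the parent remains oxidized, use both conditions from then on.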